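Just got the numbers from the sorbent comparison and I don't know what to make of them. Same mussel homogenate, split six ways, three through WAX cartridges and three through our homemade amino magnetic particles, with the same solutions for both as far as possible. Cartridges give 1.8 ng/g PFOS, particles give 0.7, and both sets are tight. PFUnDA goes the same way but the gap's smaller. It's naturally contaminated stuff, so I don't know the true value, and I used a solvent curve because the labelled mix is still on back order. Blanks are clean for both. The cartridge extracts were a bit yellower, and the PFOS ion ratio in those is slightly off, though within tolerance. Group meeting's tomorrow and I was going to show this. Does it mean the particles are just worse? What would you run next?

No, not yet. With a solvent curve and no labelled standards, you can't separate recovery from matrix effects, and tight replicates only show precision. My best bet is that the particles do recover less, since both compounds are lower, but that matrix effects distort the size of the gap. The particle extracts could be suppressed, or the yellower cartridge extracts enhanced. A coeluting interference could also be inflating the cartridge PFOS, given its ion ratio and larger gap.

Tonight, requantify PFOS using 499 to 99 and compare that with 499 to 80. Bile acids such as taurodeoxycholate interfere with the 80 transition, so if the gap shrinks towards PFUnDA's, suspect something of that kind. Check that branched isomers are integrated consistently too, because they also shift the ratio. If you can get on the instrument, spike an aliquot of each extract and inject another diluted fivefold, sensitivity permitting. If the corrected results converge, the difference is mostly matrix effect.

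Next, I'd run each sorbent with unspiked homogenate, homogenate spiked before extraction, and extract spiked afterwards, all in triplicate. Native standards at about 5 ng/g will do. After subtracting the unspiked response, the before spike divided by the after spike gives recovery, and the after spike divided by a solvent standard gives the matrix effect.

Keep the particle supernatants and washes, especially any organic wash copied from the cartridge method. Magnetite coated in primary-secondary amine can release long-chain PFAS into organic solvent without base, and your coating may or may not do the same. PFAS in the supernatant calls for more particles or less organic solvent at loading, while PFAS in an organic wash calls for a weaker wash or collecting that fraction as eluate. If it's in neither, try another elution. If the cartridge extracts have an interference, add a brief graphitised carbon cleanup or lengthen the gradient. A shellfish reference material, with the labelled mix once it arrives, would settle accuracy.

Do show it tomorrow, with both chromatograms, as "apparent concentrations, uncorrected for recovery and matrix effects", and put the spike experiment on the next slide.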